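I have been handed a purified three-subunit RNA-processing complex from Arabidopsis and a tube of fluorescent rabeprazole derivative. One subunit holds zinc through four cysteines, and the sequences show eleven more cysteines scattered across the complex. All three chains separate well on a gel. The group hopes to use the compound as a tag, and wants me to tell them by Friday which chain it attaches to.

Those eleven cysteines worry me. The probe attaches through a disulfide, so any exposed thiol could remove it or carry it to a neighbour. If I label and then quench, I will only record where it ended up.

I therefore need N-ethylmaleimide (NEM) in the tube from the start. It will cap free thiols, while the zinc ligands mostly escape and still take the probe.

I'll dilute the complex to 0.2 mg/mL in pH 7.5 Tris-saline without reductant or chelator. Then I'll mix 10 µL with 10 µL of fresh 40 mM NEM and wait 10 minutes at room temperature. Leaving the NEM in, I'll add 10 µL of 3 µM probe, allow 2.5 minutes, and go straight into non-reducing sample buffer.

That much NEM can damage some zinc sites, so I won't read brightness as occupancy. Evidence for the benefit is thin, so I'll also try 0, 1, 10 and 50 mM and keep the lowest dose giving a sharp, selective band. My negative control will be an aliquot reduced after labelling.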